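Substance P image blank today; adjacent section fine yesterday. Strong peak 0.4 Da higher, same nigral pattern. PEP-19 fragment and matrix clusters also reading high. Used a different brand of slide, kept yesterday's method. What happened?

Your substance P is almost certainly there, shifted outside the image's mass window. Since the other peaks moved too, the likeliest cause is a different slide thickness, which throws off calibration on an axial TOF.

- To rescue today's data, recalibrate on the matrix clusters and PEP-19 fragment, check that the nigral peak returns to m/z 1347.74, and redraw the image. Don't subtract 0.4 Da throughout, because the error varies with mass.
- If the shift varies across the section or peaks are broad, suspect tilt or charging. Reseat the slide, and use a multimeter to check that the tissue side conducts and contacts the holder. Realigning spectra individually may save the run.

Next time, calibrate on peptide standards spotted beside the section. If trouble persists, return to the old brand.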